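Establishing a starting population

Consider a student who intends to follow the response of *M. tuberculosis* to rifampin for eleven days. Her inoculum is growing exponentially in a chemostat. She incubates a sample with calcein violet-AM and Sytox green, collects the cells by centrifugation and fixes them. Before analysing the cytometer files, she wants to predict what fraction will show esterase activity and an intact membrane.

Actively growing tubercle bacilli take up calcein violet-AM readily, and subsequent fixation preserves both stains. About 90–95% should therefore be calcein-only, and 0–5% Sytox-only. Predicting 60–70% on account of the envelope and the fixative subtracts losses that do not occur on that scale.

Seeing the true baseline requires suitable gates, because even intact cells acquire a little green fluorescence. The student should use unstained cells to define the double-negative region and calcein threshold, but draw the live polygon's Sytox edge around the dual-stained, untreated cluster. Stained, heat-killed cells locate the dead gate, leaving the upper remainder double-positive. Single stains and known mixtures of live and killed cells check the arrangement.

Lower values belong to older cultures. By day eleven she can expect only around 60% of untreated cells to be calcein-only, mainly because cells become double-positive. Each treated sample thus needs a control of equal age. It also needs a colony count, since rifampin can leave cells fluorescent but unable to regrow. These expectations derive from one strain in one laboratory, and she should confirm them with her own untreated replicates.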